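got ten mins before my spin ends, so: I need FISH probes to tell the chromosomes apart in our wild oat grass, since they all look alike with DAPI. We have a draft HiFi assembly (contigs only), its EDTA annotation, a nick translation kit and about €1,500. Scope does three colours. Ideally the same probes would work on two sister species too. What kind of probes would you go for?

I'd use labelled oligos against satellite repeats, which give cheap banding patterns and often transfer to sister species. EDTA largely misses satellites, so run TRASH on your contigs or TideHunter on the reads.

Pick six to eight abundant families and order a 40 to 60 base oligo for each, end-labelled with FAM, Cy3 or Cy5 to suit your filters, at roughly €50 to €150 apiece. Add nick-translated 5S and 45S rDNA as landmarks. Test them individually, then combine the most informative, reprobing slides for extra colours. Check each species, as bands can shift.

If some pairs still match, add microsatellite oligos or nick-translated single-copy amplicons totalling about 10 kb per locus. Oligo barcode pools transfer more predictably, but need chromosome-scale scaffolds and could swallow your budget.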